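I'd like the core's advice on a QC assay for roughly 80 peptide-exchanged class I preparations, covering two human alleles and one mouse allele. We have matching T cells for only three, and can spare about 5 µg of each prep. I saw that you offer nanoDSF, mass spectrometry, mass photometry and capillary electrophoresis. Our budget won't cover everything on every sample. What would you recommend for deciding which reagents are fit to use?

I'd run nanoDSF on all 80 and reserve mass spectrometry for a subset. Thermal stability is the most useful inexpensive indicator of loading, and it needs no T cells.

1. Submit monomers with free peptide removed, in the same buffer, since streptavidin and fluorophores complicate the melt. Duplicate 10 µL capillaries at about 0.15 mg/mL use 3 µg. We should check the signal on controls first, then ramp from 20 to 95°C at 1°C per minute.
2. For each allele, include a known binder, the starting complex and a no-peptide mock exchange. Pass preps with a clear, reproducible transition several degrees above the mock. Good binders often melt around 50 to 65°C, but set cutoffs by allele.
3. Use the remainder for LC-MS on 10 to 15 samples, covering ambiguous melts, priority reagents and a pass from each allele. This distinguishes the intended peptide from leftover placeholder, which can melt similarly.
4. Titrate the three with matching T cells against refolded equivalents, if available, to validate the whole process.

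Remake clear failures, and treat negative staining with borderline preps as inconclusive.

Mass photometry is useful for spot-checking assembly or aggregation but cannot identify the peptide. Capillary electrophoresis is better when exchange produces a resolvable charge shift. If your preps are already fluorescent tetramers, skip nanoDSF and put the budget into LC-MS. If any are H-2Dd tetramers made from TAPBPR complexes, which can load slowly, also check them after washing by SDS-PAGE, where leftover chaperone near 48 kDa calls for overnight reloading.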